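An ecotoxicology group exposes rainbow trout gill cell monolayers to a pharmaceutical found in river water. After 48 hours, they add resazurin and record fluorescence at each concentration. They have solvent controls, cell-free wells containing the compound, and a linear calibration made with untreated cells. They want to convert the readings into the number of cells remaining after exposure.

A well containing N cells, each producing signal q, gives blank-corrected fluorescence F = N × q. Dividing by the solvent control gives F/F₀ = (N/N₀) × (q/q₀). Fluorescence therefore measures relative cell number only if exposure leaves q unchanged.

Neither existing check tests this, because the calibration lacks the compound and the blanks lack cells. The assumption can fail: in androgen-deprived prostate cancer monolayers, anti-androgens can raise fluorescence while DNA and ATP stay level or decline slightly. That evidence is narrow, and whether this compound does anything similar in gill cells must be checked.

Separating the two factors requires an independent estimate of N. Measure DNA or count cells in matched wells at every concentration, with ATP and morphology as supporting evidence. Subtract blanks, normalise to solvent, and calculate R = relative fluorescence / relative DNA, which estimates q/q₀.

If R stays near one across independent experiments, use the calibration. If it consistently exceeds one, resazurin overstates cell number by 100 × (R − 1) percent and could conceal cell loss, so report DNA or counts.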